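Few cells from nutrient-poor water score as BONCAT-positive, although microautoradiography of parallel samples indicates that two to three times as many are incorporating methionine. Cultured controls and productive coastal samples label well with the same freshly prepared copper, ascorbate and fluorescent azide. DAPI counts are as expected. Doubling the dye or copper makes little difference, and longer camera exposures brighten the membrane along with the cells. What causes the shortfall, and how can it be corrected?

Most likely, standard azide labels these small, slow cells too weakly to show above the membrane background. They contain little analogue, since methionyl-tRNA synthetase strongly prefers methionine to HPG or AHA, whereas autoradiography is very sensitive. Your controls show only that the chemistry works on bright cells.

First switch to 5 to 10 µM picolyl azide, which chelates copper at the reaction site and can reveal cells that extra dye or copper won't. Then cut background. Click before any agarose embedding, which adds haze, and wash in 50% ethanol. Dry the filter cell-side down on a slide thinly coated with 3% gelatine, peel it off and image on the glass, checking DAPI recovery and setting the threshold with killed controls.

If counts stay low, increase incorporation. With HPG, compare 20 nM, 200 nM and 1 µM for 4 and 12 hours at in situ temperature, with killed controls. Choose the mildest treatment at which the positive fraction plateaus, checking that cell numbers and bulk production stay steady.

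Any remaining gap may reflect the slowest cells or taxa that take up the analogue poorly, so report BONCAT as a minimum, calibrated against autoradiography.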